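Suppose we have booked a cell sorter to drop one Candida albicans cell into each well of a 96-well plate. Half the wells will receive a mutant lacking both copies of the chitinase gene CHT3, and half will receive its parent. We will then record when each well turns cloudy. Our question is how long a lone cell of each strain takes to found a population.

Start from YPD broth, at either 30°C or 37°C, and many mutant wells receive an attached cluster, giving them a head start. On nutrient-poor Winge agar, however, this mutant appears to separate normally. So grow both strains on that agar at 30°C for 24 hours, restreak for 14 more at the same temperature, and wash the cells straight into PBS for sorting. Put no broth step in between. The evidence is thin, so confirm under a microscope that both suspensions contain mostly single cells and budding pairs.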